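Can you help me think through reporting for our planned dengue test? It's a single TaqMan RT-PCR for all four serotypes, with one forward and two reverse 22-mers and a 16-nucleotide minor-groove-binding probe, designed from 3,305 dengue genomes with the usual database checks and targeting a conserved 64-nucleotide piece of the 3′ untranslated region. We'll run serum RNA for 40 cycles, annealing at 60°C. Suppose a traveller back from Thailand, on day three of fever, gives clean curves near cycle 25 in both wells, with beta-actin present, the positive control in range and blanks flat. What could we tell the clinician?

Day three of fever falls well within dengue viraemia, and Thailand is a very plausible exposure. Duplicate curves near cycle 25 are far from the detection limit, while the flat blanks argue against reagent contamination.

The main alternative I'd consider is a related flavivirus, particularly Zika, which also circulates there and shares some 3′ untranslated sequence features. However, a false signal would require both a forward and a reverse primer to work and the probe to bind between them. Short minor-groove-binding probes discriminate strongly against mismatches, and your database checks should have exposed a match that close. Weak cross-priming is very unlikely to give a clean curve this early, and unrelated viruses such as chikungunya are less plausible still. Confirming this with a specificity panel belongs in the assay's ordinary validation, but I see no particular reason to doubt this result.

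Once the assay is validated for clinical use, you could report: "Dengue virus RNA detected, consistent with acute dengue infection. This assay does not determine serotype." I'd phone that through and follow local notification rules. The cycle value doesn't predict severity or distinguish primary from secondary infection, and a positive doesn't exclude a coinfection such as malaria. The clinician should manage this as dengue, avoiding aspirin and other NSAIDs, following haematocrit and platelets, and watching for warning signs as the fever settles, typically around days three to seven.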